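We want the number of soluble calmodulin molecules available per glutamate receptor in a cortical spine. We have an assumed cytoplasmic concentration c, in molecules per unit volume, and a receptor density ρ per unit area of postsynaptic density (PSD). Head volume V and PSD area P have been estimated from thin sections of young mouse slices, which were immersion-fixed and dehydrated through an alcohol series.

Simply computing cV/(ρP) could give little more than half the right answer, because processing can contract the head yet spare the PSD.

Suppose preparation divides every head dimension by S and every PSD dimension by T. Observed head cross-sections are then divided by S², volumes by S³ and PSD areas by T². Undoing this gives:

Molecules per receptor = (S³/T²) × cV/(ρP).

Even uniform shrinkage would not cancel, and here there are two unknowns to measure.

To obtain them, prepare chemically fixed and promptly high-pressure-frozen, freeze-substituted samples from the same animals, alike in layer, resin and orientation. Collect roughly 300 random profiles apiece. The multiplier k that minimizes χ² between fixed and frozen head areas estimates S², so S = √k. Matching curved PSD lengths gives T.

Pending that measurement, take S = 1.22 and T = 1, which multiplies head volume, and thus our ratio, by 1.81.

These constants are thinly supported and are not found by every laboratory, so test them on your material. The derivation also predicts overlap throughout the rescaled and frozen distributions. If that fails, a single S is insufficient.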